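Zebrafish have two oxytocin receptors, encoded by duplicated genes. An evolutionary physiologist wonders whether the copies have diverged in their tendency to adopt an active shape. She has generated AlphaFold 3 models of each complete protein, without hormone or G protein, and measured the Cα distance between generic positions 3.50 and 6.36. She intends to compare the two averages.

Consider how each distance arises. AlphaFold 3 positions all residues jointly, including uncertain ones. When the disordered C-terminal tail lands in the effector cavity, the helices are built to accommodate it.

Let f be the fraction of models with insertion, m the mean distance without it, and b the average extra distance with it. Then:

Mean distance = (1 − f)m + f(m + b) = m + fb.

Two receptors with equal m can therefore differ through fb alone. We expect b to be positive, but neither factor is well characterized, so estimate both by sorting models according to tail position.

Deleting tail coordinates changes no helix distance, leaving fb intact. Deleting the tail from the input forces f to zero.

It follows that both sequences should end at equivalent positions just after helix 8 and be predicted anew, with 20 seeds of five models. Check helix 8 folding, an alternative cut, and the 5.58 to 8.47 distance, then compare whole distributions. These still carry training bias and are not thermodynamic populations, so any divergence needs experimental testing.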